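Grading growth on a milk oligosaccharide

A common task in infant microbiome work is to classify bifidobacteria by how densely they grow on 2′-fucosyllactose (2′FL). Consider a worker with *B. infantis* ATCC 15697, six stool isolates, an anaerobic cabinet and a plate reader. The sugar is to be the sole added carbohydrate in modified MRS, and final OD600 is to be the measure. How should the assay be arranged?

Give each strain a range of concentrations and grade it near its own peak. One generous dose is unreliable because more sugar can produce a lower final OD. In modified MRS lacking acetate and Tween 80, microplate cultures of ATCC 15697 on BASF 2′FL peak at 0.4–0.8% (w/v), while 2% yields little more than half as much. A very small dose also misleads, with 0.2% giving less still. Optima for other strains and materials must be found individually.

Prepare sugar solutions at twice the intended concentrations, and mix each with an equal volume of double-strength medium to give 0.2, 0.4, 0.6, 0.8, 1, 1.5, 1.8 and 2%. Inoculate uniformly and incubate anaerobically for 72 hours. Resuspend the cells, then measure OD and pH.

Consult the pH before attributing any decline to acid. If the affected wells are no more acidic than those at the peak, acidification alone is unlikely. Otherwise, repeat with stronger buffering.

Finally, plot OD against concentration, classify each strain from the top of its curve, and tabulate both values.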